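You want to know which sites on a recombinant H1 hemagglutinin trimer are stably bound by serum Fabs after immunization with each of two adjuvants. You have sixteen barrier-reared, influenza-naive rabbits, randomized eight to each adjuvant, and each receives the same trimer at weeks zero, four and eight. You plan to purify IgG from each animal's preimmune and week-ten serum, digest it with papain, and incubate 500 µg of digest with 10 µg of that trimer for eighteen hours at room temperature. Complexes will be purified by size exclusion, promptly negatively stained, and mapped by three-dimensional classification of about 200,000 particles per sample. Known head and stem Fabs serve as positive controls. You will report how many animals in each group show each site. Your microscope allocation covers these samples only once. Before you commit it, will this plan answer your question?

Most of the Fab in each digest will have nothing to do with hemagglutinin, so is there enough that does? About two-thirds of the 500 µg is Fab, or roughly seven nanomoles. Ten micrograms of trimer is about 50 picomoles, carrying 150 picomoles of each site. If one to five percent of the IgG is specific after three immunizations, I have around 70 to 350 picomoles of relevant Fab. That is enough to decorate the trimers substantially. A specificity making up just a twentieth of that response could still mark several percent of them, giving thousands of particles among 200,000. Very rare specificities may escape classification, but the same input and particle count apply to both groups.

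In a reaction of a few hundred microliters or less, those Fabs will be at tens of nanomolar or above, and eighteen hours gives high-affinity antibodies ample time to bind. Size exclusion then removes free Fab, so complexes that dissociate within minutes will be lost. That would matter if I wanted every antibody the animals made. I am asking about stable binding, however, and prompt staining keeps further loss small.

Prior influenza exposure is ruled out by the animals' history, and each preimmune sample will reveal background binding. Residual Fc does not recognize the trimer and should separate on the column. The head and stem controls test whether I can recover and recognize complexes at both ends of the molecule, so missing stem density could not easily be blamed on a general failure of the method. Negative stain will not resolve contact residues, but it can distinguish the sites I want to count.

Eight randomized animals per group will expose only large differences in frequency. Keeping their samples separate is nevertheless right, since the animal is the unit of comparison.

I am reasonably confident that the plan answers my question, and I will commit the allocation as it stands. I will report the counts as sites detectably and stably bound under these conditions.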